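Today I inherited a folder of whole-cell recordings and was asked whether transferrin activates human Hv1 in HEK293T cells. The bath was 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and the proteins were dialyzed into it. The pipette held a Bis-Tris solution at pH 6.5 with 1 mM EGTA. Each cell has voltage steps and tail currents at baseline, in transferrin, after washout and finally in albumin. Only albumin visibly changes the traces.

My first question is whether an activator had room to show itself. With EGTA or EDTA outside these cells, Hv1 already opens about 40 mV more negative, and a real activator may add nothing. A flat result under those conditions would send me back to the rig.

Here the EGTA is confined to the pipette. Neither the bath nor the protein stocks bring chelator to the outer face of the channel, and the albumin response shows that gating could still move. I can analyze these files in the normal way.

First, I will drop cells with unstable seals or series resistance, applying the same criteria to every condition. I will subtract leak and read the current at the end of each step.

Second, I will estimate the reversal potential, Vrev, from the tails in each condition. Hv1 gating follows the pH gradient, so I want to see that this value held steady.

Third, I will convert current with G = I/(V − Vrev) and fit G = Gmax/[1 + exp(−zF(V − V½)/RT)]. Here V½ is the midpoint, z is the effective gating charge, and F, R and T have their usual meanings.

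Fourth, I will subtract each cell's baseline midpoint from its midpoint in transferrin, using washout to check for drift. I will compare Gmax and the current at 0 mV too, and treat the albumin records identically.

Finally, I will report the mean paired changes with confidence intervals, counting cells as replicates. If the transferrin intervals are narrow and include zero, I will write that it produces no detectable activation at this concentration in these cells. If they are wide, I will say how large an effect remains possible. I see no reason to change the bath, and without an effect to explain, I have no need for mutants.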